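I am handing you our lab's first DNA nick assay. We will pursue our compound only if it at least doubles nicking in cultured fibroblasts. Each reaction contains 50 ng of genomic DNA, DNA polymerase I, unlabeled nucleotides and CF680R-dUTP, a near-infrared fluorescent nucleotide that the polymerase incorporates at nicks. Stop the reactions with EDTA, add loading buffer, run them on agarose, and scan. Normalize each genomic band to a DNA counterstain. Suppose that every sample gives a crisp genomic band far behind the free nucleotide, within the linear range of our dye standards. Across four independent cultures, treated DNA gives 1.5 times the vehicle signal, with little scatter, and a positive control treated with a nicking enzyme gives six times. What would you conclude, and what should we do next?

At face value, 1.5 is short of two and we should drop the compound. But that treats the fluorescence ratio as a nicking ratio, which requires a band with no incorporation to give almost no signal. We haven't measured that, so let me see how wrong it would have to be.

If vehicle is 1 and a shared background is b, the true ratio is (1.5 − b)/(1 − b). That reaches two when background makes up half the vehicle signal. The positive control would then really be elevenfold, which is perfectly plausible, and a steady background would leave the scatter small. Neither observation excludes it.

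Where could that much come from? Free nucleotide spilling into the band seems unlikely given the separation, and scanner saturation is excluded by the standards. Exhausted reagents don't fit a control that reaches six times vehicle. But separation only tells us where the unbound nucleotide went. We load the whole reaction, with labeled nucleotide presumably in vast excess over nicks, and large aromatic dyes can associate noncovalently with DNA. A tiny fraction riding along would give a crisp band that scales with DNA mass, so normalization would preserve it. Counterstain leaking into the infrared channel would behave similarly. I don't know that CF680R sticks this way, but very little would need to.

Nicks made during extraction could also compress the ratio. Those would be real polymerase substrates, though, and remain a limit of assaying purified DNA, whereas signal that needs no polymerase is something we can measure and subtract right away.

So I am fairly confident that treatment raises labeling, but not that it falls short of doubling. A modest effect may still be the answer, yet the background explanation is too credible to ignore in a new assay.

I would hold the decision and rerun the four DNA pairs, each with and without polymerase, otherwise processed identically. Subtract each sample's normalized no-polymerase signal and recalculate. If the corrected ratio reaches two, we pursue the compound, and if it stays clearly below, we drop it.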